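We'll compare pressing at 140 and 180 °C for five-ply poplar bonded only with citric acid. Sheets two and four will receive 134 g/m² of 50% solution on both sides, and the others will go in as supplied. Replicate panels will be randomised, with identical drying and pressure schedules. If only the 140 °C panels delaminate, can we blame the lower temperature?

Coating both sides catches the eye, because a binder that relies on the wood's own polymers doesn't necessarily tolerate a double application. With citric acid on poplar, two equally coated faces pressed together separate badly, though nobody knows why.

That requires two coatings in the same joint, however. Your treated sheets alternate with bare ones, so each of the four joints has one coated face, at the normal dose, against untreated wood.

Yes, then, you could conclude that 140 °C is inadequate at that pressing time and pressure. Run the comparison as designed, inspect the cut edges and report dry shear for both temperatures.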